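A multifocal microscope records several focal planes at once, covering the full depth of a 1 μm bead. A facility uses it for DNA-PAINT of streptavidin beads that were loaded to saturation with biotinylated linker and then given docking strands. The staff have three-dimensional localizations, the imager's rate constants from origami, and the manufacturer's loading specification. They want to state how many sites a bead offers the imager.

These localizations come from imagers briefly occupying reachable strands. Missing or obstructed strands contribute nothing, whatever the optics.

At concentration c, a free site waits 1/(k_on × c) on average and then stays occupied for 1/k_off. In time t, N sites therefore produce

E = N × t / [1/(k_on × c) + 1/k_off]

events. When waiting dominates, N ≈ E/(k_on × c × t).

Loading capacity appears nowhere in this expression. It can exceed N a thousandfold on such beads, leaving only hundreds of usable sites, although the evidence covers just one product.

To obtain E, set k_on × c × t near one and keep spots separate. Pool all planes, counting duplicate detections once, and merge consecutive localizations at the same place into events. Simulate the binding cycle at your frame time for many values of N, then invert the resulting curve for each bead. This handles both unvisited and revisited sites.

Halving the movie should preserve N, and noncomplementary controls should be nearly silent. The result is an origami-equivalent count, valid alongside the assumed k_on.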